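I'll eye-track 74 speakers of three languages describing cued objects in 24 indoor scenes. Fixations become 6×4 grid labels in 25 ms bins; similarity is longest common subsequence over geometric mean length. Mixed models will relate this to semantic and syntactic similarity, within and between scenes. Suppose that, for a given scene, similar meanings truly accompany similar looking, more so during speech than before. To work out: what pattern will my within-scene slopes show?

Longest common subsequence rewards visiting the same cells in the same order, and 25 ms bins make shared dwell time count too. Within a scene, everyone has the same grid over the same objects, so looking at the same things usually yields the same labels. Cell boundaries will split some objects and merge others, but this blurring applies to both phases and takes no account of what is said. It should flatten the slopes somewhat, without reversing their sign or order. I therefore expect positive within-scene slopes of gaze similarity on semantic similarity, shallower before speech and steeper during it, which will appear as a positive interaction between meaning and the speech phase.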